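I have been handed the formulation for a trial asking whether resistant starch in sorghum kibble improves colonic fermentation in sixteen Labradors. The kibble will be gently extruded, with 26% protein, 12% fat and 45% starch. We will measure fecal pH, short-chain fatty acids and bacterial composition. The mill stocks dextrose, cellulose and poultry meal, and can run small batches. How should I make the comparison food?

If I remove the starch, I leave a hole nearly half the size of the diet. Whatever fills such a hole has its own physiology, and if it upsets the controls, an ordinary test group looks improved.

Dextrose would be the obvious match for carbohydrate calories. At about 45%, though, it can give dogs diarrhea, probably by pulling water into the gut. Fecal pH can rise, fatty acids fall and the microbiota shift, so I could end up calling sorghum a prebiotic because the other food made dogs ill. Not every laboratory sees this, so tolerance is something I must measure.

I will keep the starch and make it more digestible by extruding the same recipe thoroughly. A pilot should show stools of 3.5–4, where 1 is liquid and 5 is hard, with steady intake and weight. I will add an intermediate cook and assay resistant starch in all three finished foods. In the trial itself, I will read the stool records first and compare fermentation only among tolerated diets. I should also warn the team that a range of roughly 0.5–2% resistant starch may make very little difference to total fatty acids or microbiota.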